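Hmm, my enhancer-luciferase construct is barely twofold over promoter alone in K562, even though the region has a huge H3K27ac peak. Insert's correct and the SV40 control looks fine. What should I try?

I'd first check whether your fragment covers the open chromatin. H3K27ac marks the nucleosomes flanking an enhancer, so cloning the tallest part of the peak can miss the active core. Overlay ENCODE K562 DNase or ATAC data with p300, GATA1 and TAL1 binding, then clone 500 to 800 bp around each accessible summit. Broad peaks often contain several.

The next suspect is the promoter. A strong one compresses the fold change, and some enhancers prefer particular promoters. If promoter alone is already far above promoterless vector, switch to a minimal promoter such as the one in pGL4.23. If you're already using one, try the likely target gene's own.

You can separate these in one experiment by testing the old and new fragments with both promoters, in triplicate, reading at 24 to 48 hours. Include beta-globin HS2 as a positive control, since SV40 shows that the assay works but not that your promoter responds to an erythroid enhancer. Add a size-matched neutral insert and keep Renilla to about a twentieth of the DNA.

If HS2 works and yours stays at twofold, it may simply be weak on a plasmid, as many acetylated regions are. A reproducible twofold is still usable, especially if mutating a key motif removes it. To learn whether it matters at the native locus, use CRISPRi and qPCR of nearby genes.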